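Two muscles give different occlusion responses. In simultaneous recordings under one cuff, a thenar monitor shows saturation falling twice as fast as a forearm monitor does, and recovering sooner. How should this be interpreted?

Most likely this is a mix of site and instrument differences, and it doesn't establish that the thenar consumes twice as much oxygen.

- Monitors differ in algorithm, sampling depth and averaging. Different models can disagree twofold or more on both slopes over the same muscle, even with similar resting readings, so matching baselines won't correct it. Swap them between sites, if the probes allow, and see whether the difference follows the device.
- Thicker forearm fat dilutes the muscle signal, flattening both slopes. Check by ultrasound that skin plus fat is well under half the optode spacing.
- Physiology contributes, since the muscles differ in metabolism and perfusion, and deeper desaturation drives stronger hyperaemia. Keep the hand warm and relaxed, and compare recovery after occlusions to a similar nadir on the same monitor.

Report each site separately, and compare people or conditions only within the same site and device.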